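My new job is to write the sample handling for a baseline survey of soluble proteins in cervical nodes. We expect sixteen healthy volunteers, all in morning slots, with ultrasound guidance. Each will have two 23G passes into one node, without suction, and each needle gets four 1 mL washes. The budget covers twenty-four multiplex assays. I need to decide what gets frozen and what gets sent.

I'll start with the volumes. The specimen is a droplet, and nearly everything in the tube will be buffer. Whenever that is so, collecting slightly less can drop many components out of sight, and choosing the purest specimen may mean choosing the emptiest.

My droplet is whatever sits in the needle, thinned about a hundredfold by the first wash. If I pick a low-yield pass, the survey will list too few proteins and exaggerate how much healthy people differ. Mixing in the later, weaker washes would cost still more signal.

Instinct says to use the first pass, before anything bleeds. Yet what little evidence exists favours the second, for both richness and consistency, and blood at the same dilution doesn't reproduce its profile. I couldn't have deduced that. Perhaps the first needle releases fluid for the next, but that hasn't been tested.

I'll specify a fresh needle per pass and ice-cold PBS, with every wash in its own tube. After five minutes at 400 g, the supernatants go separately to −80°C, and only the cells are combined. Sixteen assays go to wash one of pass two, pink or not. The other eight go to finger-prick blood from half the volunteers, loaded into identical needles and washed out with 1 mL.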